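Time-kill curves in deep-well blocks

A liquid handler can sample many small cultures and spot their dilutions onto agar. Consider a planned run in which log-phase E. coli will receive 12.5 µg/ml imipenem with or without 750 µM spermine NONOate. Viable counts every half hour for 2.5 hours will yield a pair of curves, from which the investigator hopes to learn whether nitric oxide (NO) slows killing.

Most people would fill the whole block with LB and read nearly overlapping curves as a lack of protection. Yet this dose, which barely protects E. coli in rich broth, preserves most of the population in minimal glucose medium. Extra time points do not make up for the missing medium. The contrast is documented for one E. coli strain and one Salmonella strain, so check it in the strain at hand.

Prepare two blocks, one with LB plus 4% glycerol and one with E salts plus 0.4% glucose. Inoculate each with log-phase cells grown in that medium. Both need untreated, donor, imipenem and combination wells. The LB block also takes 50 µM CCCP, alone and with imipenem, as a protection control.

Plot counts as fractions of the starting count, and compare curves within a block. Imipenem must kill, CCCP must protect and donor alone must not kill. Verify NO delivery if neither block shows a donor effect. Label every curve with its medium, and report medium-dependent tolerance if protection is much greater in the minimal block.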